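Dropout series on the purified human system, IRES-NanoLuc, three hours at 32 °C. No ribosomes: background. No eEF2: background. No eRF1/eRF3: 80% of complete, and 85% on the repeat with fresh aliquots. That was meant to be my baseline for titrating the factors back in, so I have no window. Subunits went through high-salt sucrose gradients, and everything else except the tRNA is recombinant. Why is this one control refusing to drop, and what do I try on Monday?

Most likely, three hours lets ribosomes misread the stop codon and make longer, still active NanoLuc. This varies between systems, so check it. Next come slow spontaneous release, trace eRF1 surviving high salt, and release caused by the detection reagent.

On Monday, blot both reactions for NanoLuc on a neutral gel, with and without RNase A. An RNase-resistant upshift suggests readthrough (0.11 kDa per extra codon), while one that collapses is peptidyl-tRNA.

Also translate without release factors for 20 and 45 minutes, add cycloheximide, and split. Add buffer or eRF1/eRF3 with GTP, and read continuously with furimazine in detergent-free reaction buffer. A rapid factor-dependent rise is your window, so titrate on initial rate.

If both start bright, try less magnesium to curb misreading, and confirm that the stop codon directly follows NanoLuc, since a long tail lets it glow while attached. Blot the subunits and tRNA for both factors, and repurify anything positive. Failing that, pellet stalled complexes through high-salt sucrose and assay release from those.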